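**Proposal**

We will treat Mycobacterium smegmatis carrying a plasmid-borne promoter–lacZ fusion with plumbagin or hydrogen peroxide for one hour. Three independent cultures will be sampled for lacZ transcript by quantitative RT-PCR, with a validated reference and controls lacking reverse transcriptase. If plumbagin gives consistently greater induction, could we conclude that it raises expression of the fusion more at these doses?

**Review**

Plasmid DNA contamination is the familiar concern, and the controls without reverse transcriptase address it.

Judging harsh treatments through a reporter can mislead when they disturb the steps after transcription. In fly wings, excess growth signalling lowers the marker protein DIAP1 without detectably reducing the transcription it is meant to reflect. Likewise, oxidants can lower β-galactosidase activity unequally, probably by damaging the enzyme, and so reverse a ranking. But that requires a measurement that depends on the protein. This proposal counts transcripts, and inactive enzyme cannot subtract from that count.

The conclusion would be sound, and I request no additional controls. Normalize each lacZ Ct to the reference, calculate fold change against the matching untreated culture, and report the two agents' mRNA induction with its scatter and the doses used.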